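Does a positive result identify its source? Purchased mice may already harbour Staphylococcus aureus of the same sequence type as an experimental strain. Routine typing reads only seven genes and cannot distinguish them, so failed colonisation can look successful.

Likewise, stool from people with short bowel syndrome can contain several genes of a bile acid pathway while nearly lacking its products. Other bacteria probably contribute lookalike genes, inflating the apparent capacity. Both tests pool their target with whatever shares its signature.

**Worked case**

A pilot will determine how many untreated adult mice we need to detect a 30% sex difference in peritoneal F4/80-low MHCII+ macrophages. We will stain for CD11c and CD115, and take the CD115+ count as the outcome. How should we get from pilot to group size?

CD115 is the shared signature here, and apparent dendritic cells are the hidden contributors. They raise the mean and bring their own variability. A 30% change in macrophages alone would appear smaller, so the study could be underpowered.

Correct the outcome before calculating. CD115+ CD11c+ cells are a mixture that intracellular RELMα resolves, whereas CD64 and CD206 do not. Fix, permeabilise and stain every pilot sample, with a fluorescence-minus-one control. For each mouse, take the double-positive count D and its RELMα+ fraction p. Add pD to the CD115+ CD11c− macrophages, and assign (1 − p)D to dendritic cells. Base group size on the mean and variance of these corrected macrophage counts.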